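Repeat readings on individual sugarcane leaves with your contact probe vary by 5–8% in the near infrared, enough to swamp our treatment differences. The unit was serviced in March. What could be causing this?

The likeliest cause is probe placement. Sugarcane's thick midrib can enter the spot or tilt the probe, and leaves transmit so much near infrared that whatever lies behind them shows through. Use a leaf clip or matt black backing that is also dark in the infrared, fill the window with blade, and average five spots at a fixed distance along the leaf. Keep to one face, since the two may reflect differently even when they look alike.

To check, take ten readings without moving, then ten with repositioning. Scatter only on repositioning confirms placement. Steady drift suggests lamp heating of the leaf or insufficient warm-up, so keep contact brief, warm up for 30 minutes and re-reference every ten.

If the white panel also varies by more than about 1%, clean the window and reseat the fibre. If that persists, especially when the cable moves, send us those spectra.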